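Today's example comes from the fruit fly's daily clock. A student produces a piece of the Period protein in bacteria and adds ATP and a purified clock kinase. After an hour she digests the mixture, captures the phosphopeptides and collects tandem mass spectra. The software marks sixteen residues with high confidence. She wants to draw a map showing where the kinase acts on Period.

The usual move is to put all sixteen on the map, assuming that protein from bacteria starts out free of phosphate. That assumption can fail. The host may phosphorylate it, another kinase may contaminate it, or material may carry over between injections. Enrichment makes such traces visible, and because they are real phosphopeptides, they score well.

What should she do? She takes one batch of Period and incubates it with ATP, at least three times with kinase and three times without. Every tube gets the same digestion, enrichment and analysis, with the controls injected first.

Why three? Background turns up in one run and vanishes in the next. Even three independent controls will miss a site about 30% of the time if it appears in a third of runs. So she also extracts peak areas from all runs and normalises them to a spiked standard. A residue goes on the map only if it climbs reproducibly above the controls.

She might lose half her sites, or none. Experience differs between laboratories, so test your own material.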